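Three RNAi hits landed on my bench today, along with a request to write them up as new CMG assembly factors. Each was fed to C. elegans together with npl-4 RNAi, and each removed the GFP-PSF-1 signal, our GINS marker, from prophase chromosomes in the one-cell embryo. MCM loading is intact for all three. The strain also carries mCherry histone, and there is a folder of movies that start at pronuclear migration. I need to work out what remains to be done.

Any of these could be an activator. SLD-2 depletion also empties mitotic chromosomes of CMG, even though GINS is recruited in S phase. The existing movies cannot settle this because they begin too late.

I will feed each RNAi alone and catch embryos finishing meiosis II, following the female pronucleus by the polar body. Without unwinding, its chromosomes should remain condensed longer, whichever step has failed. What separates the steps is whether PSF-1 sits on them during that delay.

For every embryo I will record time to decondensation and PSF-1 on chromosomes relative to nucleoplasm. Untreated worms give me the baseline, cdc-45 RNAi shows me failed assembly, and the mcm-10 deletion shows me delayed activation.

A delay with no enrichment earns the assembly label if nuclear PSF-1 is normal. A delay with lasting enrichment makes the hit a likely activator, pending a look at CDC-45. If nothing changes, I will check the depletion and retest in the mcm-10 deletion, where losing a partly redundant activator should extend the delay while CMG still builds up.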